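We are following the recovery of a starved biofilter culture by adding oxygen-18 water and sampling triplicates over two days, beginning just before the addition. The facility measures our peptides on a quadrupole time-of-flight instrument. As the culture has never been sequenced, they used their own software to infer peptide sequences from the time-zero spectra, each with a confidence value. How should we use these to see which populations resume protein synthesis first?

Ordinarily one would search all the inferred sequences and tidy the results afterward, but by then some correct matches have already been lost. Whatever the instrument, sequence inference produces near misses that weigh the same as the real peptide and may explain its fragments better. They displace it without alerting the decoys, so an active population can look dormant.

Apply the confidence threshold to the pooled time-zero predictions before building the database. With Casanovo you would begin above 0.99. That number is not established for your software and spectra, so prepare several databases, from moderately to extremely selective.

Search the entire time course against each, with digestion switched off and a 1% false discovery rate, and calculate oxygen-18 incorporation. For each database, count labeled peptides seen in two or more samples that also match proteins of credible biofilter organisms. Use the one with the highest count.

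Look at spectra whose assignments change as well. A switch from an unrecognized sequence to a known one shows how tightening can add identifications, which merely shortening one results table could never do.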